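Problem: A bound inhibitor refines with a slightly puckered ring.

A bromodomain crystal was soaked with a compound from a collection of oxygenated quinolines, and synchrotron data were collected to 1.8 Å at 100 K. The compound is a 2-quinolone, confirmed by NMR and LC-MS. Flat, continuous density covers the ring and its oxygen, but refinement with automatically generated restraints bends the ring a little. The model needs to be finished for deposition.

Repair the restraints and keep the supplied connectivity.

A ligand's identity would need a closer look if the soak had contained a quinoline N-oxide. In those compounds, oxygen can move from nitrogen to a ring carbon, apparently during X-ray exposure, so even a pure stock may yield a 2-quinolone in the crystal. This compound was a 2-quinolone from the start. It has no N–O bond to rearrange, and there is no reason to refine competing isomers.

1. Regenerate the dictionary from the verified compound, specifying the lactam form with hydrogen on the ring nitrogen.
2. Confirm that planarity restraints cover the fused rings and the carbonyl oxygen. Missing or loose planes are the first thing to suspect when a ring bends in flat density.
3. Check that the C=O target is about 1.24 Å.
4. Refine again, then inspect the difference map, ligand B-factors and hydrogen bonds as usual.

Once the ring is flat and fits the map, deposit the ligand as the compound that was added.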